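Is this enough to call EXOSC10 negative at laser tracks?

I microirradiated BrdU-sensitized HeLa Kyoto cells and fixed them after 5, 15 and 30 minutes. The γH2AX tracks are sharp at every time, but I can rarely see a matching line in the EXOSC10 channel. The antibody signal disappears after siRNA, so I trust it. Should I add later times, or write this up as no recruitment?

Best answer: Don't call it negative yet. Nucleoli hold so much of the EXOSC10 that they swamp the picture and probably leave little available for your tracks. Repeat the 30-minute point with cells pretreated for one hour in 40 nM actinomycin D (2 µL of 40 µM stock per 2 mL). Curbing polymerase I this way sends the protein into the nucleoplasm, making tracks easier to see. Resist adding extra, since micromolar doses also block polymerase II and reduce recruitment. Keep an untreated, irradiated comparison, and use unirradiated, treated cells to check release and γH2AX background.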